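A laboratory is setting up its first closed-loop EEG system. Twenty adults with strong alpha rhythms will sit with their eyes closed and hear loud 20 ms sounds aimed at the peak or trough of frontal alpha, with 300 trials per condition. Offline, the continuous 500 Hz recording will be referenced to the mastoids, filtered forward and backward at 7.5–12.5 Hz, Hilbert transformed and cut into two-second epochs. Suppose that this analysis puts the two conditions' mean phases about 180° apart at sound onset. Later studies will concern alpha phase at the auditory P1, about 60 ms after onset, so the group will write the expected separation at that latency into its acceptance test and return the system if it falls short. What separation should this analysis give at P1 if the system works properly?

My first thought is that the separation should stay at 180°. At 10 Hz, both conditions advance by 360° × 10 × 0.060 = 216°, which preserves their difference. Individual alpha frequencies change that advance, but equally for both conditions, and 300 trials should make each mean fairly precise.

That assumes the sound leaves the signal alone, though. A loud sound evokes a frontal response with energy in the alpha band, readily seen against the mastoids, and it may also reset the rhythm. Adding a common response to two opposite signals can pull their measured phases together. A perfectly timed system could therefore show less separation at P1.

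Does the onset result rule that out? It does not. A passband 5 Hz wide blends roughly 1 ÷ 5 = 0.2 seconds of signal, including the future, so later auditory waves weigh more heavily at P1 than at onset. A contribution pointing against one condition's alpha would at first only weaken it, leaving the angle intact. With a little more weight it could overtake that alpha and flip the phase toward the other condition.

Whether it gets that far is a matter of observation rather than deduction, and the limited experimental evidence is that it can: correctly targeted conditions can look just a few tens of degrees apart at P1, probably through this leakage. Plotting amplitude and phase over time would reveal it here as a dip and sudden swing in one condition.

My expectation is thus a separation far short of 180°, with no exact value dependable enough for a contract. I would drop the P1 criterion and accept the system if onset phases match the intended peak and trough, using a causal method such as the endpoint-corrected Hilbert transform. Convergence in the forward and backward analysis would be no reason to send it back.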